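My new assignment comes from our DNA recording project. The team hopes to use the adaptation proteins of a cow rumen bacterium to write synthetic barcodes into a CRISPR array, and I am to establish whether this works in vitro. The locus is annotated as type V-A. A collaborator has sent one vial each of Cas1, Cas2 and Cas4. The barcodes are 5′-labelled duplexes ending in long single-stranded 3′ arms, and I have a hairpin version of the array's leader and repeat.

Long arms must be shortened before a barcode can appear as an integration product, and type V-A Cas1 can prevent Cas4 from shortening them. Emptying all three vials into one reaction, type I style, could thus make a usable recorder look dead. My default will be to let Cas4 work first.

I should confirm that the arms contain the PAM complement, which stalls this 3′ to 5′ exonuclease. For buffer I need 20 mM HEPES, pH 7.5, with 25 mM KCl, 10 mM MgCl₂, 10% DMSO, 0.01% Tween 20 and the 1 mM DTT that keeps Cas4 active.

Next comes a grid of Cas4 doses and times on 10 nM barcode, centred on 5 µM for 30 minutes at 18 °C. I doubt nanomolar enzyme would do much, but overdigestion could cost me the barcode. I will pick a condition that leaves stable, shortened DNA. My provisional goal is a total length of 27–29 nucleotides with arms of 4–6, and no fewer than 3.

Once that treatment has finished, I will supply Cas1 to 1 µM, Cas2 to 5–10 µM to encourage joining at both sites, and hairpin to 150 nM. After 30 minutes at 30 °C, I will end the reaction with EDTA and proteinase K and look for half-site and full-site species on a denaturing gel.

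The inhibition is known from only one system, and this rumen Cas4 might instead depend on its Cas1. I must therefore try both orders, beside a tube with no Cas4. A barcode synthesised at its final size will test Cas1–Cas2 alone. Assaying cleavage plus and minus Cas1 will expose inhibition, and catalytically inactive Cas4 will expose stray nucleases.

If the two-step version wins, a co-expressed, co-purified complex may be handier for routine recording. I won't promise anything about barcode orientation or PAM removal until I have sequenced junctions.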